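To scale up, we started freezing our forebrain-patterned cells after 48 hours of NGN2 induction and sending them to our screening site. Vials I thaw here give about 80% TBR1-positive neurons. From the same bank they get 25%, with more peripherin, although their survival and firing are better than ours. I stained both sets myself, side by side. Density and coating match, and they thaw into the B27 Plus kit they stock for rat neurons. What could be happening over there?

My best bet is their medium. Cells only 48 hours into induction still respond to regional cues, and going straight into Neurobasal Plus/B27 Plus can push them towards posterior fates and lower TBR1, even after forebrain patterning. Retinoids in the supplement are the suspected cause, though that is unproven. Better firing says little about regional identity.

Have them thaw into standard Neurobasal with B27 minus vitamin A and your usual additives, then switch to Plus after seven days. By then it supports firing with little effect on identity.

Plus could also be rescuing peripherin-positive cells that die in your hands, so count cells per area in your existing images. Survival alone would need roughly three times as many neurons to dilute 80% to 25%, with TBR1-positive numbers unchanged. A large fall in absolute TBR1 numbers points to changed fate.

To confirm, split one vial at your bench into your medium, their complete medium, and the delayed switch. Count survivors the next day, then stain for TBR1, FOXG1 and peripherin and run HOXA1 qPCR at your usual endpoint. Get their full recipe first, including doxycycline and any rat culture extras such as serum or NGF.

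If their medium reproduces the shift, ship the first week's medium with the vials. If it doesn't, have them thaw into your medium and send back an unopened vial, which separates their handling from shipping damage.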